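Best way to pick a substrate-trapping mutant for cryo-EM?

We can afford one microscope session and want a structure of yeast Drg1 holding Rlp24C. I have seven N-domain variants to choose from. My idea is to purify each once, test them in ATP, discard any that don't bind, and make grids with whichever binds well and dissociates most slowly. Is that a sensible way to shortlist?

You could discard your best candidate that way. A Drg1 variant that shows no Rlp24C binding after purification without nucleotide can bind after purification with ADP, and five minutes of preincubation in 1 mM ATP won't close the gap. What you are choosing is a mutant together with its preparation.

Make all seven and wild type in two sets, one nucleotide-free and one with 1 mM ADP in every purification buffer. Collect association and dissociation curves by surface plasmon resonance, keeping 1 mM ATP in the preincubation and running buffer. Also measure basal and Rlp24C-stimulated hydrolysis, with triplicates on two or more biological replicates. A promising trap binds, releases poorly and shows little stimulation, whereas hydrolysis alone would confuse it with a nonbinder.

Rank each set against its own wild type, whose binding signal is lower after ADP purification. Then take the strongest trap, purify the grid sample exactly as you did when it qualified, freeze it in the same ATP conditions, and state that purification alongside the structure.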